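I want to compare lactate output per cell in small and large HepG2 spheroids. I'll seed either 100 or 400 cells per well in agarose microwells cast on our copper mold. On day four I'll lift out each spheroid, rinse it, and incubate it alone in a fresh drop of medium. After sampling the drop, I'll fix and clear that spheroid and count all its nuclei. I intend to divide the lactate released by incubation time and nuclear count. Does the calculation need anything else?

What matters is whether my denominator describes the cells that made the lactate. Agarose wells from a copper mold can leave anywhere from a tenth to half of the seeded cells sitting on the walls, mostly for days. If I were dividing by 100 or 400, or calculating growth from those numbers, I would need to search the wells from top to bottom and subtract the stragglers first.

But the number seeded appears nowhere in my calculation. I'm counting the very spheroid that I assay, after taking it out of its well. Any cells left on the gel contribute neither lactate to the fresh drop nor nuclei to the count. A spheroid that collected fewer cells may be smaller, and its measured count will reflect that.

So this question calls for no wall survey and no change of wells. I'll subtract the medium blank, divide by hours and nuclei, and plot the rate against each spheroid's measured cell number. I'll list 100 and 400 as cells seeded and run the assay as planned.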